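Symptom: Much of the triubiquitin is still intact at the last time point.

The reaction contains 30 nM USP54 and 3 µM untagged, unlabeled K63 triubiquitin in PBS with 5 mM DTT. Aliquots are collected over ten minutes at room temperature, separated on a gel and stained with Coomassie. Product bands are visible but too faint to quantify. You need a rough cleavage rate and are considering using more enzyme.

The usual remedy is to add enzyme, which can mask interference when a dye is slowing the reaction. That happens with tetracysteine/FlAsH chains, since FlAsH impairs USP54, and it calls for switching to TAMRA–maleimide on a single proximal C-terminal cysteine. Your chains carry neither tag nor dye, so go ahead with the usual remedy. Raise USP54 to about 300 nM, sample from 1 to 60 minutes, and keep some points at low conversion. Fit the intact fraction to exp(−k_obs·t) and report k_obs as an apparent rate. Your present substrate is adequate for this.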